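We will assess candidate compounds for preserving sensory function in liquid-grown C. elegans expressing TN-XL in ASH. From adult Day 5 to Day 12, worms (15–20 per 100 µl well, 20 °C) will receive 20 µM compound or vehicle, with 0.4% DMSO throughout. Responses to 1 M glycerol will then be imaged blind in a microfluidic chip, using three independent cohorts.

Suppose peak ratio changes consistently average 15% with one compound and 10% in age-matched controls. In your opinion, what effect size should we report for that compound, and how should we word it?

I picture a worm spending a week in its well, ageing in compound and DMSO, before being transferred, squeezed into a channel, illuminated and exposed to glycerol. ASH responds to touch and blue light too, so it could be partly adapted before the stimulus arrives. But controls make the same journey in the same solvent. With a fixed settling period under illumination, I see little reason for handling to favour one group by half across three cohorts.

I also notice that the worm probably still contains compound when imaged. Its neuron might have aged more slowly, or might simply be more excitable while the drug is present. Either could produce the whole difference. That leaves the measured effect intact, but a claim of slowed decline would need a Day 5 reference and a brief-exposure or washout comparison.

For the size, 15% minus 10% is five percentage points, and 15 divided by 10 is 1.5. Both values are already changes from baseline, so comparing them directly is appropriate.

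I would report a 50% larger response, with the absolute values alongside: "After treatment from adult Day 5 to Day 12, the mean peak glycerol-evoked TN-XL ratio change in ASH was 15%, versus 10% in age-matched vehicle controls, an increase of 5 percentage points (1.5-fold)." I would add the confidence interval and call the compound a candidate for preserving ASH responsiveness.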